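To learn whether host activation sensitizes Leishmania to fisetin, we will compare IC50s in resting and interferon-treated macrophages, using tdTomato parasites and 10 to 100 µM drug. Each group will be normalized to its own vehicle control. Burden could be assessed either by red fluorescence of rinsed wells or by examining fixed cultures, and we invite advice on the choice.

Reviewer's comment. Activation alone may lower the burden, but separate vehicle controls account for that.

My concern is equating brightness with abundance in material that may itself shine. Stray emission creates a target where there is none, as when a chloroplast's natural glow draws a green rim that is taken for tagged protein.

Fisetin-treated macrophages would similarly supply phantom parasites. These would weigh most in the group with fewer real ones, so sensitization could be missed.

Please use the fixed cultures. Flavonol aglycones can compromise tdTomato readings at tens of micromolar, probably because cell-associated compound fluoresces into the red, and rinsing or subtracting blanks may leave the problem intact. Fit both IC50s from Giemsa-stained amastigotes, counted in 200–500 macrophages per culture. Fluorescence is acceptable only at doses shown to leave uninfected cells no brighter than vehicle, in both activation states.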